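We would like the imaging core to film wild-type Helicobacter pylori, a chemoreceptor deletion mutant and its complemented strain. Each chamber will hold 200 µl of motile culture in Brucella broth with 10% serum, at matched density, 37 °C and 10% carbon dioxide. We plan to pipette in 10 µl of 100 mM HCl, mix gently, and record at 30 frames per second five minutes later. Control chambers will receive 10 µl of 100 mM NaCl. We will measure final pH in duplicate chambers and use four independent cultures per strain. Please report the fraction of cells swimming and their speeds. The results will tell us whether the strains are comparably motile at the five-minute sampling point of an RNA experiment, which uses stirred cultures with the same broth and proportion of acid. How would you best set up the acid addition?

Your RNA cultures set the standard here, because the films are useful only if the cells have had much the same five minutes. Adding 10 µl to 200 µl gives about 4.8 mM added acid, and you are using the same proportion in the same broth for both experiments. The broth and serum will buffer some of it, so I can't calculate the final pH reliably, but your duplicate chambers will measure it.

With a chemoreceptor mutant, I would pay particular attention to gradients. If acid lingered in one region, the wild type could swim away while the mutant stayed, and our field of view would sample the strains differently. However, you are mixing a small volume and then waiting five minutes, so little gradient should remain. A micropipette source would be useful for measuring chemotaxis, but it would create an exposure that your stirred cultures never experience.

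Some cells will briefly meet stronger acid at the pipette tip. That involves a small part of the suspension for moments, applies to all three strains, and also happens when acid enters a stirred culture. Diluting the acid into a larger volume would soften that contact but alter the cell density and broth composition. Your NaCl chambers already account for the dilution, added chloride and disturbance of mixing. Any fluid motion should have died away before recording.

The chambers won't be aerated exactly as stirred cultures are, but with matched density, temperature and carbon dioxide, I expect that difference to be small over so short a period. Thirty frames per second is adequate for swimming fractions and speeds, and four independent cultures will show how much those vary, although subtle strain differences could escape detection.

I would set up the addition just as you propose. We will mix immediately with the same few gentle strokes each time, and stagger the chambers so that each is filmed at five minutes. I am fairly confident this will represent motility at your RNA sampling point.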